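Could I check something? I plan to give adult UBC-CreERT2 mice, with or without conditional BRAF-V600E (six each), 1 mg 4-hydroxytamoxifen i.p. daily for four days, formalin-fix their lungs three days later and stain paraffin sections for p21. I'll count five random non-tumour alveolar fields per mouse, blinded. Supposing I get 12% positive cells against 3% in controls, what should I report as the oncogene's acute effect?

My first thought is whether the oncogene really starts with the injections. CreERT2 can leak, and these mice may already carry lung adenomas. But leak usually affects rare cells, whose expanded clones are largely excluded by counting non-tumour fields. To explain nine extra positive cells per hundred, it would have to involve roughly a tenth of normal-looking alveolar cells, or a few lesions would have to affect their neighbours very widely. That seems unlikely beside the widespread recombination from four doses, unless the lungs are already crowded with tumours. I'd keep fields away from lesion margins, and uninjected BRAF littermates could confirm the baseline.

Could tamoxifen or Cre activity itself induce p21? Possibly, but both groups experience them, so their contribution is already in the 3%.

I'd therefore report that acute BRAF-V600E induction raised p21-positive cells in non-tumour alveolar tissue from 3% to 12%, a nine-percentage-point or fourfold increase, three days after the last dose. I'd describe this as the lung's response to body-wide activation, and wouldn't call it senescence from p21 alone.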